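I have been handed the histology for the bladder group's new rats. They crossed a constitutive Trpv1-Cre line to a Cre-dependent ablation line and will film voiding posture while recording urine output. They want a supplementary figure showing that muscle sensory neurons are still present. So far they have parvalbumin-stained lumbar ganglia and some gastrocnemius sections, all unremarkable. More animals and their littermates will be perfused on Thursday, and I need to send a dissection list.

I should start with where this Cre has ever been active. In mice, Trpv1 comes on before birth in some proprioceptors that serve back muscles and contact the median motor column. If rats are similar, gastrocnemius would look healthy whether or not those cells died.

Would the lumbar counts warn me? The overall drop is the subtype's share times the fraction killed. Borrowing rough mouse shares, losing half the back group gives 0.1 × 0.5 = 5% in lumbar ganglia but 0.6 × 0.5 = 30% in mid-thoracic ones. Above all, then, I must get trunk tissue on Thursday.

First, I will request T6-T9 and L3-L4 ganglia in separate tubes and count parvalbumin/Runx3 cells per ganglion against littermates. Parvalbumin alone would include some touch neurons.

Second, I want erector spinae alongside gastrocnemius, and perhaps abdominal wall. With VGLUT1 and neurofilament staining, I will tally innervated spindles and tendon organs in matched regions. I need totals, since a spindle that never developed cannot enter a percentage.

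Third, I will label thoracic and lumbar cord for VGLUT1 and ChAT, then score boutons on motor neuron cell bodies and proximal dendrites by column. Median column depletion beside a normal lateral column in the same lumbar section would point to selective loss.

If the numbers are borderline, I can combine parvalbumin with hybridization for Tox (back), C1ql2 (abdomen) or Gabrg1 plus Efna5 (limb). Those markers come from embryonic and newborn mice, so they must first work in normal adult rats.

I don't know that this rat driver behaves like the mouse one, and adult TRPV1 staining won't tell me. I will ask for a reporter cross and measure the labeled share of proprioceptors at each level. If back afferents prove to be missing, an odd voiding posture could have a cause besides lost pain sensation.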